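Put an immune receptor and a mildew protein into wheat cells, and the cells may simply stay alive. Is the protein inactive? Add the fungal trigger that makes the receptor kill, and you may find that it suppresses death. Until then, it had nothing to act on.

Or take a peptide that frees sodium channels from their anchor. Resting neurons show no response, but sensitized ones lose conductance, probably because their extra surface channels need anchoring. Both effects stay invisible until a second signal arrives.

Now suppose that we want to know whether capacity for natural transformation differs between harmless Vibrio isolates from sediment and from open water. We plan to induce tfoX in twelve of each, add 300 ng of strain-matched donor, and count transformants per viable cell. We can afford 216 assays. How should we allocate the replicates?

Nine apiece sounds thorough, but all nine would offer one signal, and no amount of repeating supplies another. Our equivalent of the trigger or the sensitization is QstR, a regulator that uptake genes need together with TfoX. Isolates that make little could score far too low, and we might mistake different regulation for different capacity.

So give each isolate three replicates of three constructs: empty vector, tfoX, and tfoX-qstR in one inducible operon. Compare habitats on log frequencies under each. On the slim evidence available, a weak transformer may jump 100-fold, while strong ones and those yielding nothing probably won't change. Run this comparison before spending any assays on nuclease deletions.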